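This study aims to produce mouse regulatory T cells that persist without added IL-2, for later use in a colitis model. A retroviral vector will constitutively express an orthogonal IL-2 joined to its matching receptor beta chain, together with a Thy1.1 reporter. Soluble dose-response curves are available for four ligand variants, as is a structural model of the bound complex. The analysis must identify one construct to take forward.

All four variants will enter the screen, including any too weak for soluble use. Soluble potency can rank these fusions backwards, with a weak ligand sustaining signaling while a potent one leaves cells near starvation. Nor will we assume that tethering makes them equivalent, since high local concentration says nothing about how long a receptor stays available.

1. Each ligand will be crossed with glycine-serine and CD25-derived linkers spanning the modeled distance between termini, using 15–26 residues for about 41 Å. Pairs will be ranked, because linker preference differs among ligands.

2. After cytokine withdrawal, phospho-STAT5 will be compared with starved and fed controls at 15–18 hours after transduction and on day three.

3. Thy1.1-negative cells in the same wells will be analyzed, and constructs that activate them will be excluded.

4. The primary endpoint is the Thy1.1-positive fraction on day five of withdrawal divided by that on day one. We will select the highest reproducible ratio above one that is supported by Bcl-2 and dye dilution. One positive phospho-STAT5 reading will not qualify a construct.

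5. Failures will be diagnosed before affinity is raised. A fading early peak with Socs2 and Cish induction suggests feedback. A signal low from the start, with transgene RNA present and neither gene induced, suggests an upstream block. We will then compare surface and total fusion protein, which Thy1.1 cannot report.

6. The selected cells must still respond to native IL-2 and other common gamma-chain cytokines. Expression will be confined to regulatory cells, for example by Foxp3 knock-in, because the fusion can make autoreactive conventional T cells more damaging.

We provisionally expect an attenuated ligand to lead. The evidence is narrow and defines no optimal affinity, and early receptor degradation is an untested explanation, so the primary endpoint will decide.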